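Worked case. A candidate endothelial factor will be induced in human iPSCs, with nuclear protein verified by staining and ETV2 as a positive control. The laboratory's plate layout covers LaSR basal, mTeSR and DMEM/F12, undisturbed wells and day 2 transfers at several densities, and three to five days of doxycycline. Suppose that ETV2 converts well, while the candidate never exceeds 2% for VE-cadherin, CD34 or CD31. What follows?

Failed expression, the usual worry, is answered by the protein staining.

Rejecting a candidate on a low score also raises the question of whether its conditions held it back. SOX17 can appear nearly inactive until replated, and ETV2 can lose about two-thirds of its conversion in an unfavourable base medium. These unexplained effects mislead when a factor is seen under only one handling routine or in one medium. This layout already varies both, along with density and induction length, and the candidate would be low throughout.

The ordinary reading therefore stands: by itself, the factor is not a useful endothelial driver in these cells. Record the conditions covered, set it aside and proceed to the next candidate.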